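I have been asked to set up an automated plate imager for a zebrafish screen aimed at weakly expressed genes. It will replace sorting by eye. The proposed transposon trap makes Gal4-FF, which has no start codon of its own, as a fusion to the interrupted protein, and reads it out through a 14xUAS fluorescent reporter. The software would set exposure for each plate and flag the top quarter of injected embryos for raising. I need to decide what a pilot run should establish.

A quick pilot would report plenty of good founders even with a poor vector. Every plate has a top quarter, and automatic exposure makes dim embryos look respectable. In the Tol2 form of this trap, Gal4-FF gives dimmer embryos and no more than a third of the lines obtained with Gal4-VP16. The likeliest reason is reporter activation too slight to reveal trapping, which would be especially unwelcome for the genes we want.

So my pilot needs a Gal4-VP16 version as its reference. I will sequence the FF plasmid, then inject each construct with and without transposase. On day three I will image all four groups with exposure, gain and illumination locked. The groups without transposase must be dark before I compare the other two. Mere detectability on a sensitive camera will not count as a pass.

Toxicity is the usual objection to VP16, yet intensely fluorescent trap lines can look normal as larvae. I will set up the screen around Gal4-VP16, and reconsider FF only if it holds its own at those fixed settings.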